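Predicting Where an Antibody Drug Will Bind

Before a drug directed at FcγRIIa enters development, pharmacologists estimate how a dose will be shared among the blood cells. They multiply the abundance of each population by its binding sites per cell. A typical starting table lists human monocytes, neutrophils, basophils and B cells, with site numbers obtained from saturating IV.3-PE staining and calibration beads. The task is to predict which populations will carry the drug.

Such site numbers arise from everything IV.3 binds, which at saturation includes FcγRIIb. B cells and basophils therefore receive too large a predicted share, and diluting the antibody merely undercounts FcγRIIa. Measure again, treating every tube of cold cells with validated Fc block and then unlabeled aglycosylated 2B6 (10 µg/mL, about 15 minutes) to cover FcγRIIb. Add IV.3 without washing, and multiply using these counts. Because laboratories report differing results, confirm that 2B6 lowers B cell staining to near background while sparing the monocyte signal.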